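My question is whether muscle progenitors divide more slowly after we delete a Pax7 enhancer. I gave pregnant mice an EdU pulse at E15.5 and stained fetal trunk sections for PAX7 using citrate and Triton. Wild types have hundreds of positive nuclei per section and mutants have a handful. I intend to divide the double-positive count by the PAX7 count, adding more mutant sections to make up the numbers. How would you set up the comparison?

An antibody count includes only cells with enough protein to cross the detection threshold. Your deletion may lower PAX7 in each progenitor, so that handful could be the brightest members of a larger population. Their division rate need not represent the rest, and extra sections would repeat the same bias.

Repair the denominator first, working on mutant tissue, since bright wild types say nothing about dim cells. Try a 10-minute bath in −20°C acetone followed by 10 minutes of air-drying before the block. Run it with and without citrate, beside citrate alone, on adjacent sections with no-primary controls. The benefit is not well established, so look for specific nuclear signal yourself and confirm that EdU detection still works.

Process both genotypes with whichever treatment serves the mutant best. For each fetus, calculate the labeling index as EdU-positive PAX7 nuclei divided by all PAX7 nuclei. Report PAX7 intensity and cells per myosin-positive area separately. If mutant nuclei still fade into background, use an independent lineage label, or restrict your conclusion to detectably PAX7-positive cells.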